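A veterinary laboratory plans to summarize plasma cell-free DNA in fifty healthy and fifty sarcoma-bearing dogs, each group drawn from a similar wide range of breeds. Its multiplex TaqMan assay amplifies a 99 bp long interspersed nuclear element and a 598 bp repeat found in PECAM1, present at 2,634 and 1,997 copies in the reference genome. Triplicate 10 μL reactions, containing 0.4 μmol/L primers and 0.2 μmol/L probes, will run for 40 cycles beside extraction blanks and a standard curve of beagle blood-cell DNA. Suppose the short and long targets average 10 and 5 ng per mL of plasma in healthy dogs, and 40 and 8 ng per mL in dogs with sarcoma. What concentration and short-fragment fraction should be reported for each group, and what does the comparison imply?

Let's start with what each target counts. The 99 bp assay sees both short and long DNA, while the 598 bp assay sees only long DNA. We therefore take the first as the total and subtract the second to estimate short fragments.

Could the beagle standard mislead us if repeat numbers differ between breeds? With roughly two thousand or more copies per genome, even a difference of two hundred shifts a reading by only about 10%. Explaining a fourfold rise would take thousands of extra copies specifically in the sarcoma dogs. With similar breed mixtures in both groups, that is implausible.

Next we ask whether the short reaction could starve the long one. At roughly 2.5 pg per haploid genome, 10 ng is 4,000 genomes, or ten million short targets. If a well receives extract from about 20 μL of plasma, we start with roughly 200,000 short and 80,000 long copies in healthy dogs, against 800,000 and 130,000 in sarcoma. The short target's head start is thus under three cycles. Each primer supplies about 2.4 trillion molecules and each probe half that, whereas detection takes roughly tens of billions of products. With reasonable efficiencies, both targets should cross threshold around cycles 15 to 21, before serious depletion. Their later plateau doesn't affect the reading, and the standard curves account for their different efficiencies.

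We should report 10 ng/mL with a short-fragment fraction of (10 − 5)/10, or 50%, for healthy dogs, and 40 ng/mL with (40 − 8)/40, or 80%, for dogs with sarcoma. These are assay-defined fractions calculated from group means. Sarcoma dogs have four times as much cell-free DNA, and 27 of the extra 30 ng/mL is short. That fits increased release of fragmented DNA from dying cells, although the assay doesn't identify how much comes from the tumour itself.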